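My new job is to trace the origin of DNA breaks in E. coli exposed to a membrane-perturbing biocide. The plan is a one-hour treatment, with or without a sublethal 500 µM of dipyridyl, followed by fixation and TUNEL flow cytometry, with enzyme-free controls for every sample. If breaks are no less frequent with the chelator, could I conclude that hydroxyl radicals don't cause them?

Label sticking to damaged cells is the obvious worry, but the enzyme-free controls will reveal that.

I'm less comfortable reasoning from the removal of something that I never see removed. A treatment that is mild in intact cells may act quite differently in compromised ones. If radicals persist in my co-treated sample, I could go hunting for nucleases to explain oxidative breaks.

Indeed, dipyridyl that does no harm alone can drive up DNA breaks, radical signal and killing alongside a membrane-active compound. The reason is unsettled, and other labs often see protection instead, so I must check this biocide.

For now, then, I couldn't conclude it. I'll run biocide and solvent at 0, 250 and 500 µM chelator in three cultures, adding counts and the radical probe HPF, with no-dye controls. I'll interpret persistent breaks only if HPF falls during co-treatment. Then I'll repeat all three measurements anaerobically without chelator, using anaerobic starters and purged medium, to see how much breakage remains.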